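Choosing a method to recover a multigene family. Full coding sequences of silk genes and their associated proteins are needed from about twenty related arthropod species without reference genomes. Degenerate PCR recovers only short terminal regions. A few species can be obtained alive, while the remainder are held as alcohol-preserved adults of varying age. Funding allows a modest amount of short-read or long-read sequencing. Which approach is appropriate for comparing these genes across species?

Use long-read sequencing on the live species to build references, then RNA sequencing or target capture for the preserved ones. Silk genes are often over 10 kb and highly repetitive, so short reads rarely assemble them completely.

- For each live species, sequence silk gland RNA from the stage that spins, which identifies both silk and associated proteins. Long-read cDNA helps, but often misses the longest transcripts.
- Sequence one flash-frozen individual with PacBio HiFi at 20 to 30x, assemble with hifiasm, and annotate silk genes manually. Check genome size first, and restrict this to one or two species if necessary.
- If the adults spin, pilot TRIzol extraction and amplified cDNA sequencing on a few spares before buying baits. Spiders in 95% ethanol can retain usable RNA for years, though other arthropods, weaker alcohol and decades-old material are uncertain. Expect associated proteins and partial silk genes at best.
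- For remaining gaps, design baits from the terminal domains, representative repeats and associated genes, including your PCR fragments.
- Check DNA fragment sizes in the preserved material. Extracts retaining fragments of 10 kb or more merit long-read sequencing, with capture if genomes are large. Degraded extracts should go to short-read capture, which recovers termini, repeat motifs and most non-repetitive genes.

If the genomes are below about 500 Mb, short-read sequencing at 20 to 30x may be cheaper than a bait kit.

Full repeat arrays will probably be unobtainable from older specimens, so recollect any essential species. Establish orthology with terminal domain trees, and compare repeat lengths only where individual reads span the array. A gene missing from capture or RNA data should not be scored as lost.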